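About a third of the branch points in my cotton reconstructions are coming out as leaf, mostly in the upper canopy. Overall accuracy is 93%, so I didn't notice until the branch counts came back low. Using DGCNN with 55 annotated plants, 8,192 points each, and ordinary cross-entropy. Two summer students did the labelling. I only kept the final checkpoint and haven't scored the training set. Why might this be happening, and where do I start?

My best bet is class imbalance combined with sparse sampling. Leaves dominate ordinary cross-entropy, and 8,192 points leaves very few on thin upper branches, whose nearest neighbours are then mostly leaf. Inconsistent labelling comes next, followed by overfitting.

Start by scoring the training set with your final checkpoint, comparing branch recall with held-out plants by height and annotator. Also view a few labelled clouds after subsampling.

If training recall is poor too, add Dice loss or weight branches about three times higher. If upper branches have dwindled to scattered dots, use overlapping crops of 8,192 points from denser clouds, which adds detail at the same memory cost.

If errors follow one student, compare how each treated petioles and young shoots. Agree one rule and correct the upper canopies before retraining.

If training recall is high and only unseen plants fail, it is overfitting. Add rotation about the vertical, scaling and patch removal, then more annotated plants if needed.

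From now on, save the checkpoint with the best validation branch IoU. Run your branch counter on the hand labels as well, since any undercount there will survive even a perfect network.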